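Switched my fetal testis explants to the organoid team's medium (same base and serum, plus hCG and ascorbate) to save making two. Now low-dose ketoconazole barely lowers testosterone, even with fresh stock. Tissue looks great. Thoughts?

It's probably the hCG. It raises steroidogenic drive and CYP17A1 expression, which may mask partial inhibition by low dose ketoconazole. Ascorbate is a much less likely cause.

Share the base medium and take your portion before the supplements go in, which also keeps continuity with your earlier data. Use hCG as a separate stimulation arm, at 1 IU/mL for human tissue. The masking doesn't happen in every lab, so check it in yours.

1. Split tissue from the same specimen between old medium, old plus hCG, old plus ascorbate, and new medium, each with and without ketoconazole. Compare each with its own vehicle.
2. Reassay saved medium at higher dilutions if you use an ELISA, since stimulated testosterone may exceed its range and hide a drop. This is quick, so do it while you wait for tissue.
3. If you want to keep hCG, repeat the dose response at roughly 0.1 to 10 µM. Check histology, since 10 µM can disrupt the cords.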